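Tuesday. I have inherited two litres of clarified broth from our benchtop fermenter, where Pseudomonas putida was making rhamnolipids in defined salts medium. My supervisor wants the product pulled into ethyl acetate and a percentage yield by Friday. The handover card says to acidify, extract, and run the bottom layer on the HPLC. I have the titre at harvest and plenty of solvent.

What would that bottom layer actually tell me? It could be over 98% depleted with half my product stuck in an interphase between the liquids. I need to assay the top layer too.

The word "acidify" also needs a number. That interphase, probably protein, builds up both in very acidic broth and nearer neutrality. I will aim for pH 3.0 with HCl and keep NaOH beside me to undo any excess before the solvent goes in.

I will start small, saving a reference sample and shaking 100 mL with 20 mL of ethyl acetate for 30 minutes at 250 rpm, unheated. After spinning, I must measure both layers, as I won't get all 20 mL back. Friday's figure is organic concentration times organic volume, divided by the starting mass. Whatever neither liquid accounts for is presumably at the boundary, so that material stays in the fridge.

I can't assume 3 is exactly right for our strain. Before committing the bulk, I'll compare organic recovery and boundaries in triplicate at pH 2, 3, 4 and 5.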